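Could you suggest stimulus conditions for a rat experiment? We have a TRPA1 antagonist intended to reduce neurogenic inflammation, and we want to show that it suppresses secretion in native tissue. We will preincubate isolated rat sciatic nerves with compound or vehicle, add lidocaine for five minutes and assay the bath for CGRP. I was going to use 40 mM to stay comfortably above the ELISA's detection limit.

Start at 10 mM instead. In mouse nerve, over nine tenths of that response requires TRPA1. By 30 mM, normal nerves secrete less, and release that bypasses TRPA1 and TRPV1 emerges, partly through stored calcium. Your antagonist could therefore work perfectly and appear useless.

Rat tissue needs its own calibration. Give separate nerves 10 mM lidocaine with and without extracellular calcium, and with an established TRPA1 blocker, subtracting each nerve's baseline. Proceed if calcium removal and the blocker both eliminate most release. Otherwise, adjust the concentration according to channel dependence, whatever the signal size.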